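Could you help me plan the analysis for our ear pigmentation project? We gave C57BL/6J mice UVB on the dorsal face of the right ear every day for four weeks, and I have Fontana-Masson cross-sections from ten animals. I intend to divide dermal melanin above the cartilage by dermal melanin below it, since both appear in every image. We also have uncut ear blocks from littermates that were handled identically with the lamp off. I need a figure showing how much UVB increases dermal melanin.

In this strain, repeated UVB on one face of the ear can push dermal melanin on the shaded face below normal, while the total across both faces stays near normal. Your denominator may therefore have fallen, which would inflate the increase.

1. Cut the littermate blocks, then stain and threshold them alongside fresh sections from the treated ears.
2. Outline dermis and epidermis separately on each side of the cartilage.
3. Record area fraction and melanin-positive area per millimeter of ear length. Use the latter for sums, since thickening does not dilute it.
4. Average within each mouse. Call the treated dermal group means E (dorsal) and S (ventral), and the corresponding littermate means E0 and S0.
5. Plot E/E0, S/S0 and (E + S)/(E0 + S0) with confidence intervals. Repeat for the epidermis.

Claim a net dermal gain only if the total rises. Opposite changes with a steady total indicate an altered distribution, without proving that pigment crossed the cartilage. The evidence for this pattern comes from one laboratory, so let your own S/S0 show whether it applies.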